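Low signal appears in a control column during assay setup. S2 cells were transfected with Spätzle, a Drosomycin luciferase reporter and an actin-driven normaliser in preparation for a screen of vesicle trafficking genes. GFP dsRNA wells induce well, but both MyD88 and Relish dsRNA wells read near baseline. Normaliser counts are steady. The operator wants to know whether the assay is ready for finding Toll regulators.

Likely cause: This pattern is expected. The Spätzle response at this promoter in S2 cells requires Relish as well as Dorsal, without needing the upstream Imd components tested. Low Relish wells alone do not justify discarding cells or redesigning dsRNA. The two factors may cooperate at the promoter, but knockdowns cannot establish that.

Main fix: Replace Relish with Imd or Kenny as the specificity control. Keep MyD88 as the blocking control. Then work through these steps.

1. Check your stock, because the pattern has not held in every laboratory. Cotransfect each dsRNA with the three constructs and read about 48 hours later, including GFP dsRNA with and without Spätzle. Expect little induction after silencing MyD88, Dorsal or Relish, and largely normal induction after silencing Dif, PGRP-LC, Imd, Tab2 or Kenny.

2. Calculate 100 × R(knockdown)/R(induced GFP), where R is reporter divided by normaliser. Set thresholds from these values, treating the uninduced wells as complete loss.

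3. Test the Imd-side dsRNAs on an Attacin A reporter stimulated for four hours with heat-killed E. coli. If they suppress it and spare the Spätzle response, proceed. If they reduce both responses, investigate unintended Imd stimulation. If they reduce neither, they have not yet been shown to work.

4. During the screen, follow up knockdowns that raise the signal by co-silencing MyD88 or Imd. Loss of the increase identifies a required adaptor but leaves the order open, because a downstream inhibitor may hold back that adaptor's basal activity.

5. Validate trafficking hits in flies, both infected and uninfected. Measure several targets, since one knockdown can raise Attacin A induction while cutting Diptericin induction by roughly a third to a half.

Limits: Repeat the calibration after changing the stock, promoter or stimulus, including a switch to constitutively active Toll. These expectations do not apply to adult flies, whose main Toll effector is Dif.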